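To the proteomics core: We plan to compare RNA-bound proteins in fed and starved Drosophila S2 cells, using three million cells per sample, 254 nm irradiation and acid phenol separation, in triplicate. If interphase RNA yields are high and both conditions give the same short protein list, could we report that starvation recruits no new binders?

Not on that evidence. You would be reading absence from a small sample after a capture step that may be inefficient. Such a step leaves only the most plentiful or easily caught species visible, so different samples can look alike.

UV probably links only a small share of bound protein, yet a few links can bring a whole transcript to the interphase. Your RNA yield could therefore look healthy while newly recruited proteins go undetected.

In HEK293T cells, mild formaldehyde recovers much more protein and still excludes abundant non-binders. We only suspect the same for fly cells, so please pilot 0.1% for 10 minutes, quenched with 125 mM glycine, beside UV, uncrosslinked and no-RNase samples. A known fly binder should be stronger and RNase-dependent, with actin and histone H3 absent. If so, screen with formaldehyde and save UV for confirming direct binding.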